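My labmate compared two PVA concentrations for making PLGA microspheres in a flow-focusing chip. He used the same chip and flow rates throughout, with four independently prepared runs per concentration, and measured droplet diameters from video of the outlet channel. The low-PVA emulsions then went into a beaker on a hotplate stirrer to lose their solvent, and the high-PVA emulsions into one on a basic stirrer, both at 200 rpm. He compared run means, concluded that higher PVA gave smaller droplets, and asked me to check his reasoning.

His comparison is sound. Assigning each formulation to a different stirrer causes trouble when stirring breaks the liquid into droplets, because two models can agitate differently at the same displayed speed. In that arrangement, the instrument's contribution is inseparable from the formulation's.

Here the droplets formed at the chip junction and were measured in the outlet channel, before they reached either beaker. The stirrers could not have influenced those diameters, so there is no reason to swap them, repeat the runs or add a stirrer term to the analysis.

He can finish in the ordinary way. Each independent run supplies one mean, giving four replicates per concentration. He should report the difference between the groups with a Welch confidence interval, plot the individual run means, and give the spread of diameters within runs as a measure of uniformity. The methods should list the chip dimensions and flow rates. His conclusion can stand as written, as a statement about how PVA concentration affects droplet size in this device.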